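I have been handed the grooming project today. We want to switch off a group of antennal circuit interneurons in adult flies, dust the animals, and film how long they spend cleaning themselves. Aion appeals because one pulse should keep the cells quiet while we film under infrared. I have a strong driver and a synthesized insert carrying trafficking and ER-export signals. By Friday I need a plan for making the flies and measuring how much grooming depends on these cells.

The natural first move is to put the insert in our usual 20xUAS vector. But that much trafficking-enhanced Aion can disturb behavior without activation, perhaps through leak or protein overload. If my flies already groomed poorly, a further drop after the pulse would look like success while understating what the cells do.

I will therefore build it in 5xUAS pUAST-attB. Had we picked KCR1, I would order its validated 20xUAS stocks. The Aion guidance rests on one larval neuron type, so I must check it in adults.

My first films will compare unpulsed, retinal-fed experimental flies with driver-only and effector-only flies. If grooming differs, I will block stray light, close the channel at 595 nm, and film again. If it still differs, I will lower expression, perhaps with a weaker driver.

Then I will measure grooming before opening at 460 nm, after opening, and after closing, with Kir2.1 as my benchmark. Adult cuticle may demand more light, so I will check light and retinal before adding UAS copies. I want the lowest expression that starts normal, silences adequately and recovers.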